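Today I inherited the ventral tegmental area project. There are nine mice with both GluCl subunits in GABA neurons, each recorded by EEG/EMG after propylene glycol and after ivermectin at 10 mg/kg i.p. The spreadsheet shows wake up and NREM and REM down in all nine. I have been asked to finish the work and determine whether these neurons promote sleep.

I must first find a dose that does not change sleep in mice without a working channel. At 10 mg/kg, ivermectin can cause everything in this spreadsheet unaided. Agreement among nine animals does not reassure me, since all nine got the drug. My progress note will say that the changes match ivermectin's own effect. I will not even write that they suggest a sleep-promoting role, although the cells may turn out to have one.

I will book identical surgeries using just the β subunit. Those mice will get 24 hours of baseline recording and a minimum of 48 hours after each trial dose. My first choice is 5 mg/kg, which may be enough to silence while sparing control sleep. If any state moves, I reject the dose. A nonsignificant result is insufficient unless its confidence interval also excludes an effect like the one I am looking for.

I also need proof that the dose works, since at 2.5 mg/kg I could well see nothing with both subunits present. I will stain for c-Fos and a GABAergic marker on day two in separate two-subunit animals. The guidance on doses is thin and concerns dopamine cells, so my own checks decide, and I will repeat them if we switch strain, route, solvent or channel variant.

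After that, both groups get vehicle followed by ivermectin at the same zeitgeber time, with four days of recording. I will break each day into light and dark, watching for a late change confined to the night.

My estimate will be the two-subunit group's (ivermectin − vehicle) minus the β-only group's (ivermectin − vehicle), tested as a group × treatment interaction. Any deprivation experiment will need its own drug-only control.

I cannot fix the old spreadsheet with a borrowed number. I can, however, give controls 10 mg/kg and measure whether the inherited effect is larger than theirs.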